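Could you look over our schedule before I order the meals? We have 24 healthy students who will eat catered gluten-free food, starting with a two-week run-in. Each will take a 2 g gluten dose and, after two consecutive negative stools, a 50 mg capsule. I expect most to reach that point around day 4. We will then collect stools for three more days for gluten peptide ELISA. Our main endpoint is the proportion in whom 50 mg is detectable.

Please reverse the doses. After 2 g, people can pass negative stools for several days and then turn positive again a week or more after dosing. Your two-negative rule could simply catch a pause. The capsule's window of 0.5–3 days would cover days 4.5–7, entirely inside the large dose's window, which runs to at least day 8. Since the concentrations also overlap, your endpoint would be inflated by an unknown amount.

Keep the run-in and confirm that it ends with negative stools. Give 50 mg on day 0, give 2 g on day 4, and collect through at least day 12. Homogenise every stool and assay two aliquots.

If the order is fixed, leave about fourteen days between doses and still insist on negatives. That gap has not been validated, and the windows are only provisional, so randomise some students to skip the capsule under identical entry and sampling rules. Their positives will estimate carryover.

Finally, specify now that anyone positive only where windows overlap is indeterminate, and that you will present rates counting them each way.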